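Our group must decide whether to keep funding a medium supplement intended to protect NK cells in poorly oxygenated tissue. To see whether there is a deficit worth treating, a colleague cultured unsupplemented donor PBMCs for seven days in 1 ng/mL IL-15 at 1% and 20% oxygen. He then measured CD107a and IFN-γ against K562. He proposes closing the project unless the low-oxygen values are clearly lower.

The cultures were seven days old, and nobody measured target death. At that age, expect hypoxic PBMC cultures to match controls on CD107a and exceed them on IFN-γ while still killing poorly. The controls apparently lose cytokine output as they divide. His rule could therefore close the project despite a real deficit.

Before deciding, he should seed whole PBMCs from a few donors with a division-tracking dye. Enriched NK cells would hide the flow deficit. He should challenge on days 3 and 7 for five hours at the assigned oxygen level, then calculate each donor's ratio from percentages of positive NK cells:

(stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

Both arms belong in the report. Any IFN-γ excess should be rechecked among cells with equal division counts, where a shrinking gap points to proliferation.

The funding decision should rest on **day 3 flow responses and day 7 target death**. This timing has only limited support, so the repeat also needs to confirm it in our chamber.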